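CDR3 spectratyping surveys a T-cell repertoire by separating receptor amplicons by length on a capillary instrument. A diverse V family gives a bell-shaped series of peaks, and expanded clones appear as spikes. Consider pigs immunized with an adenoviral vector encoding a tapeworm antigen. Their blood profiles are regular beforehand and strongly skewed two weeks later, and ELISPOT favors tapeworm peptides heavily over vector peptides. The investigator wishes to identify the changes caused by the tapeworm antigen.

Assigning those changes requires profiles from pigs given empty vector of matched production, dose, route and schedule. Like bulk sequencing, a spectratype pools T cells of every specificity, and the vector preparation may distort it as much as the complete vaccine. ELISPOT cannot apportion the distortion, because it detects only one cytokine elicited by the chosen peptides.

Profile both groups before and after each dose, using equal cell input. Within each V family, express peak areas as fractions p and calculate D = exp(−Σ p ln p). Compare the animals' log10(D_after/D_before) values between groups, and attribute only the surplus change to the antigen. Here D describes length diversity, so its fold changes will differ from those obtained by sequencing.

Overall skewing may be alike despite successful immunization. Dominant peaks in V families that recur only among vaccinated pigs can be more informative, and should be verified by sequencing multimer-sorted cells. The underlying evidence is limited to one vector system in mice, so each laboratory must establish its own background.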